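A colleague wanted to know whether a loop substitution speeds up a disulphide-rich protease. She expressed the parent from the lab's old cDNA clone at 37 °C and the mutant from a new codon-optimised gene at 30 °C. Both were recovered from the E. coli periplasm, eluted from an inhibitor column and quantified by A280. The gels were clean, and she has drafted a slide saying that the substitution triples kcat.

The slide credits the substitution with a gain that production alone could explain. Codon usage and expression temperature can move an identical protein's apparent kcat severalfold, probably through folding. Impaired molecules may still bind the inhibitor column, and A280 counts them all. Evidence for this is limited, so she should test it directly. She needs to introduce the mutation into the parent's own gene, express both at one temperature, and purify several independent batches identically. After titrating active sites, she can calculate kcat = Vmax/[active sites] and claim only a difference that exceeds the batch spread.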